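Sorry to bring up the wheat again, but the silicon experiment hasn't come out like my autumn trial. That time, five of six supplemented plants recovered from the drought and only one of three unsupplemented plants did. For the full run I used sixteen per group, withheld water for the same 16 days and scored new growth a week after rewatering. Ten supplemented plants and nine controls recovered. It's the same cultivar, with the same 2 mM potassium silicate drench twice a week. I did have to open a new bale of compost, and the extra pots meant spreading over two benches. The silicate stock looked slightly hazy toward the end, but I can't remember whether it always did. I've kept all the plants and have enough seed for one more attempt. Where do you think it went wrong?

Probably nothing went wrong, and the autumn trial overstated the effect. It rested on three controls: if plants normally recover at your new rate of 56%, you'd see one or none out of three about 40% of the time. Silicon could still help, since sixteen per group can miss a moderate benefit.

Before using your last seed, check these in order:

- Compare recovery by bench. Uneven drying could hide an effect, especially if the groups weren't evenly split.
- The new compost may supply plenty of silicon. Send leaves from both groups for analysis, and if both are high, switch to a low-silicon peat mix.
- Haze can mean silica is coming out of solution, which low silicon in treated leaves would support. Use fresh stock either way.

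If treated leaves contain clearly more silicon and the benches agree, I'd accept that a large survival benefit is unlikely.

If you rerun, randomise both groups within each bench, adjust both drenches to about pH 6, and match the controls' potassium with potassium sulfate. Start at equal soil moisture and weigh pots during the drought, since bigger plants dry theirs faster. Make regrowth dry weight your main measure, because detecting even 55% versus 75% survival takes about 90 plants per group. You can try that measure now on the plants you kept.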